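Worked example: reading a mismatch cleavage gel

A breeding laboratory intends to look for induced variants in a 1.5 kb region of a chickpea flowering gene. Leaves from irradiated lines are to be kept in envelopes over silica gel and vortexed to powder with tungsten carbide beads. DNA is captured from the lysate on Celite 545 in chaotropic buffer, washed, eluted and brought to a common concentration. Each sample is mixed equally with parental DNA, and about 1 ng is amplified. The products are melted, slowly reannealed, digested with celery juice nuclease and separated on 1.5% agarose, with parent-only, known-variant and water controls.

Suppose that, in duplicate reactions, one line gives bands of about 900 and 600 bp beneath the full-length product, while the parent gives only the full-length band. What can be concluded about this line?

The line carries a sequence difference from the parent, most likely a base substitution or small insertion or deletion, about 600 bp from one end of the amplified region.

When the mixed products are melted and reannealed, some strands from the line pair with parental strands. Any difference leaves a mismatch, which the celery nuclease cuts. The two fragments add up to 1,500 bp, as expected for cleavage at one site. Perfectly matched duplexes and mismatched ones that escape digestion account for the remaining full-length band. The parent shows no fragments, so the cut is not an ordinary feature of the parental product.

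Could a copying error during PCR give the same pattern from so little DNA? It would have to arise very early and from only a handful of templates. One nanogram of chickpea DNA contains roughly 1,300 haploid genome copies, so any single error would make up far too little of the product to be seen. It would also have to recur at the same position in the duplicate reaction. The bands can be taken as a real variant.

The gel does not show which end the 600 bp is measured from, or whether the line is homozygous or heterozygous, since both form mismatches after mixing with parental DNA. The line is scored as positive, and its amplicon is sequenced to identify the change and predict any effect on the protein.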